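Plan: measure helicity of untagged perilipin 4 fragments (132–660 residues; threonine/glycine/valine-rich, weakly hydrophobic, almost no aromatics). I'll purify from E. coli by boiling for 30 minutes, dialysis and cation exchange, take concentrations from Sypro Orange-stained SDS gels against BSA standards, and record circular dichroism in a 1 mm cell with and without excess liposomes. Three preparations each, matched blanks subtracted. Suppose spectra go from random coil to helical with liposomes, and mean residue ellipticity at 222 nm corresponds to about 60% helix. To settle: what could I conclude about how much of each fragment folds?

Let's imagine that 60% proves wrong although all three preparations agree, and work backwards. Mean residue ellipticity is the measured signal divided by path length and residue concentration. Any concentration error goes straight into the helicity, and neither blanks nor repeat preparations would expose it.

Our concentration assumes that these fragments stain like BSA per unit mass. Sypro Orange largely reports the SDS associated with a protein, and a weakly hydrophobic, repetitive chain rich in threonine and glycine is likely to bind detergent and dye less well than albumin. We would then underestimate the protein and overestimate its helicity. If the cell holds 1.5 times what we think, 60% becomes 40%, and with twice as much it becomes 30%. Those factors are illustrative, but errors of that size are plausible for such an unusual composition. With almost no aromatics, we also lack a dependable check at 280 nm.

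Liposome scattering could distort the spectra too, but with small vesicles in a 1 mm cell it should be a lesser problem at 222 nm, and it would not readily create a helical shape.

We can conclude that the fragments go from disordered to helical with liposomes, because the change in spectral shape is independent of concentration. We cannot yet say that 60% of each folds, and the true figure is probably lower. We should calibrate each fragment by quantitative amino acid analysis, or by absorbance at 205 nm in a transparent buffer, and rescale the spectra. Even then, we would have an average over bound and free molecules, so we need a lipid titration reaching a plateau to assign it to the bound form.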